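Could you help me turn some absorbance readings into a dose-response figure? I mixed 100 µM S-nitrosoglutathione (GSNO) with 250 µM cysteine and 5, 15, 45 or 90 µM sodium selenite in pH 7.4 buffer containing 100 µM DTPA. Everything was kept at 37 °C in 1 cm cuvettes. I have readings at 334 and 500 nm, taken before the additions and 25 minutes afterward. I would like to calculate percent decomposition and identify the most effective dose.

Please repeat this as a time course before calculating percentages. With cysteine and about 10 µM selenite or more, GSNO can be gone in roughly five minutes. Secondary products then raise the absorbance to a steady plateau, and subtracting A500 does not cancel them. Your GSNO starts at only about 0.09, so a product signal of 0.04 would make complete decomposition read as 55%. Your fastest dose could appear to be your worst.

1. Record a spectrum of GSNO alone. Add selenite, then cysteine, and scan 250–600 nm every 30 seconds for 30 minutes.
2. Plot A = A334 − A500 against time and find the minimum. Plot uncorrected A480 too, because a rise there reveals secondary products.
3. Calculate the fraction decomposed as (A_start − A_min)/A_start, and give the time of the minimum. If the trace rebounds, call this a lower bound, since products may form before all the GSNO has gone. Check whether the spectrum at the minimum still has a 334 nm band.
4. Fit only the descent to A(t) = c + a·exp(−bt). Use b or the half-time, ln(2)/b, for your figure, because extent cannot distinguish doses that all reach completion.
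5. Add doses of 0.5, 1 and 3 µM. These can decompose most or all of the GSNO with less interference.

Run two controls alongside. GSNO with cysteine and DTPA but no selenite should show only minor loss. Cysteine with selenite but no GSNO will reveal product absorbance, although you should not assume it can be subtracted, because GSNO may change how the products form.

Finally, confirm release with the Griess assay. Nitrite recovery may reach only about 70%, so a shortfall does not prove that GSNO remains. Keep your 25-minute values only for doses whose time courses show no interference.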